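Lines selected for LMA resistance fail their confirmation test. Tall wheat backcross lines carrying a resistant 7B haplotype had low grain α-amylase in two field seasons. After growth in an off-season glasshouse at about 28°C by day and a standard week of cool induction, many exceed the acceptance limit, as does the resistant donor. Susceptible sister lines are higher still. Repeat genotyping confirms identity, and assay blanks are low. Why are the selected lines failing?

Most likely, warm growth followed by sudden cooling induced more LMA than the 7B resistance can suppress. Even tall 7B standards such as Halberd can turn positive this way. The donor failing too points to the conditions, and the higher susceptible sisters show that the haplotype is still helping. The effect may not hold in every glasshouse, so check three explanations:

1. The challenge was unusually severe. Starting from 28°C makes standard induction a larger temperature drop and changes grain age at transfer. Grow at about 22 to 24°C and time induction by degree days.

2. The field seasons overstated the resistance. They may never have supplied a cool shock at the sensitive stage, although susceptible tall lines normally express LMA without one, lacking the damping effect of Rht-B1b or Rht-D1b. If 7B proves insufficient, add other resistance loci or a semidwarf allele.

3. Less likely, the enzyme came from sprouting or immature grain. Check retained grain first: similar activity in the germ and brush halves of ripe grains supports LMA. Otherwise, keep heads dry and harvest later.

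To separate the first two, grow the donor, a few selected lines and their susceptible sisters at both 23°C and 28°C, with and without chilling at matched grain stages. Failure only after warm growth plus chilling implicates the regime, whereas failure in both chilled groups means 7B alone is insufficient.

Keep the lines meanwhile, since unchilled results at 23/15°C should reflect the field better than this run. Set each run's limit from chilled Hartog and Janz, after confirming that they stay near their unchilled values. These semidwarfs may set a strict limit, so retest narrow failures. Use the donor to gauge severity, but leave it out of the limit, which it would inflate.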